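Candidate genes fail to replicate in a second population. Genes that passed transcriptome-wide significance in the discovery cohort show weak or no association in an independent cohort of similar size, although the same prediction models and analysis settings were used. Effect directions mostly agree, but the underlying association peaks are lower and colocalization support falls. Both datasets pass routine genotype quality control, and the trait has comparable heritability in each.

The likeliest explanation is winner's curse combined with limited power. Genes selected for crossing a threshold have inflated estimates, so an equally sized cohort often gives the same directions with lower peaks. Colocalization then falls because the trait signal is weaker.

- Check winner's curse first. Shrink the discovery effects, calculate expected replication power, and compare it with the observed rate, using a one-sided test at 0.05 divided by the number of candidates. If they agree, you need more samples.
- Different allele frequencies or linkage disequilibrium (LD) come next, especially if some loci replicate well and others vanish. Compare frequencies, local LD and model SNP coverage, then use matched LD references and, ideally, retrained models.
- Poorer imputation can survive routine quality control. Compare imputation scores for heavily weighted SNPs, and reimpute if needed.
- Residual structure may have inflated discovery. Inspect the QQ plot and refit with a mixed model.

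The coloc posteriors offer a quick clue. A shift from H4 toward expression signal only suggests low power, whereas a shift toward H3 suggests distinct or multiple signals, or mismatched LD.

If nothing differs systematically, meta-analyze the two GWAS, check heterogeneity, and rerun TWAS and coloc. Treat the surviving genes as candidates until a third cohort or functional experiment supports them.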